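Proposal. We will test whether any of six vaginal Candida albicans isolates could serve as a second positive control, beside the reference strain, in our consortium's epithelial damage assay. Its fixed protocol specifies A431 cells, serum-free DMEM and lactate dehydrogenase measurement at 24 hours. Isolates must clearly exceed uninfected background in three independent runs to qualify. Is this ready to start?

Review. I paused over sending diverse isolates through one established medium, since that undersells any whose requirements lie elsewhere. It may well happen here. Most vaginal isolates form few hyphae in serum-free DMEM and may cause no reproducible damage, even when the reference does. To compare their capacity for damage, you would use serum-free, phenol red-free RPMI-1640.

But that bias misleads only when the verdict is carried beyond the test conditions. Your control must work in this very protocol, so an isolate that fails in DMEM is unsuitable, however well it does elsewhere. Go ahead as written, and accept only those that pass all three runs, even if that means none.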